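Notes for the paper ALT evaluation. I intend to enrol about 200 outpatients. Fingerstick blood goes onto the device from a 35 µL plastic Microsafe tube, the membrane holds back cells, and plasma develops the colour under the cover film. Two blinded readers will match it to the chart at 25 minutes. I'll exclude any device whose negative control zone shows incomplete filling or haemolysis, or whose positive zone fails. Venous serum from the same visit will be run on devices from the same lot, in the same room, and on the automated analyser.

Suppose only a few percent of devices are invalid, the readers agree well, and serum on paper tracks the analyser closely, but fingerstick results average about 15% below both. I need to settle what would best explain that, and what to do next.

The best explanation is a specimen effect: either capillary sampling lowers ALT, or whole blood develops less colour in the device. Next I'll run paired fingerstick blood, fresh venous whole blood and serum on one lot.

Serum's agreement with the analyser clears the chart, reagents and readers. Could the tubes be delivering too little? Incompletely filled devices are excluded and are rare, and once a zone fills, its own capacity largely sets the plasma volume, so short delivery is an unlikely cause.

If venous whole blood also reads low, I'll examine plasma separation and recalibrate for whole blood. If only fingersticks do, I'll examine collection, particularly tissue fluid dilution.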